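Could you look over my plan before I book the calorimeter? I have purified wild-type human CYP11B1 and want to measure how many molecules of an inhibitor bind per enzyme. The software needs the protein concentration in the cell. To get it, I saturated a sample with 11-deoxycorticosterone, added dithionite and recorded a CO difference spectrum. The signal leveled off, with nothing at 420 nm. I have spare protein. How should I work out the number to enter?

A concentration taken from that trace would be too low, making your binding stoichiometry too high. Dithionite reduces only part of CYP11B1, even when it is saturated with steroid, and the rest cannot bind CO. If you missed half, one site would look like two. The usual shortfall is unknown, so measure again.

Dilute fresh enzyme to about 1 µM and add 5 mM Cymal-5, leaving out the steroid. This detergent allows full conversion. Add fresh dithionite, record a baseline, bubble CO gently and scan until the 448 nm peak is maximal. Inspect the absolute spectra against an enzyme-free blank. A surviving 392 nm peak means unreduced enzyme, and a 420 nm bump suggests inactive P420. If both are absent, subtract the baseline and calculate stock concentration in µM as (ΔA450 − ΔA490) × dilution / 0.091 for a 1 cm path.

Cross-check with an unreduced aliquot containing 400 µM 11-deoxycorticosterone. Once its peak has moved fully to about 392 nm, use A393 × dilution / 0.096. Keep Cymal-5 out of the calorimeter, since it may compete with your inhibitor.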